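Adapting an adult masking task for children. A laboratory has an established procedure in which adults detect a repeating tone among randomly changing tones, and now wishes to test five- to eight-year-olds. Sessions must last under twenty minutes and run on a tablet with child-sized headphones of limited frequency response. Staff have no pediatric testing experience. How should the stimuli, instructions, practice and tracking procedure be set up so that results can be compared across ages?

I would build a short three-interval game and run every age on it, including a new adult group, because your existing adult thresholds won't be comparable.

Use a 1 kHz target, with masker tones between about 300 and 3000 Hz and a protected band about an octave wide around the target. Start with two masker tones per burst, at 60 dB SPL overall, and cap the target at 80 dB SPL. Calibrate the actual tablet and headphones on a coupler, equalize across that range, and lock the volume.

If your adult masker is much broader, try both ranges on a few adults first. Confining a few random tones to about three octaves around the target can raise adult thresholds by roughly 20 dB, probably because the target stands out less, and could leave children little room below the cap. If so, widen the range as far as the headphones allow, keeping it identical for all ages.

Show three animals that light up in turn, and ask, "Which one has the little bird that goes beep, beep, beep?" Give feedback and a progress picture, and have the tester start each trial when the child is ready. Practice with the target alone, then with a soft masker, then with the full masker, requiring four of five correct at each stage.

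Use a two-down, one-up track starting at 75 dB SPL, with 8 dB steps for two reversals and then 4 dB steps. Stop at eight reversals and average the last six. Allow three minutes for practice, three for a quiet track, and about four each for two masked tracks, with sticker breaks between. Put hearing screening in a separate visit if time is tight.

Add an easy trial about every sixth presentation, outside the track, so you can distinguish inattention from masking. Decide beforehand to flag children scoring below 80% on these, and report ceiling tracks rather than dropping them, since that would flatter the youngest group. If a second visit is possible, add a broadband noise masker to measure general listening efficiency.

Have staff rehearse a script and spend a morning with a pediatric audiologist, and arrange parental consent, child assent and safeguarding checks early. Pilot on five-year-olds first. If they forget the intervals, use two, and if they hit the ceiling, lower the masker for everyone.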